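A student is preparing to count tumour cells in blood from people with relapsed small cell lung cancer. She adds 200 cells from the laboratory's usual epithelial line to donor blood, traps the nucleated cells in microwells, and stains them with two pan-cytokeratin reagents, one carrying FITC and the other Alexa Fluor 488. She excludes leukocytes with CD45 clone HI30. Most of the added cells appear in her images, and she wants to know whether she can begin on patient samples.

**1. Is her assay ready?**

No. Her line may be rich in cytokeratin. Where the protein is scarce, direct conjugates can overlook roughly 90% of cells, however many isoforms they recognise. She should check a weakly expressing line.

**2. How should she get more signal?**

She should use unlabelled mouse IgG1 cytokeratin primaries, wash, then add Alexa Fluor 488 anti-mouse IgG1. Each primary collects several fluorescent secondaries.

**3. Can she keep HI30?**

No. It is also IgG1, so leukocytes would glow in the cytokeratin channel. She needs another subclass, such as the IgG2a clone 5B1.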